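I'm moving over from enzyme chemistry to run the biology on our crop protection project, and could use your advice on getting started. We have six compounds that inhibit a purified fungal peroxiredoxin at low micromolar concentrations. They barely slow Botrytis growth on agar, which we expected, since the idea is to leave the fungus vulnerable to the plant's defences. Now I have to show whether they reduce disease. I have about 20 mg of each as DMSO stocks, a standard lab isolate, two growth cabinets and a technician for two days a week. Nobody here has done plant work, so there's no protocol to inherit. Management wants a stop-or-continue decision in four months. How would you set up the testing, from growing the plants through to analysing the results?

I'd use droplet inoculation on intact French bean plants, which are quick and easy to grow. Avoid relying on detached leaves, especially tomato, which can hide the effect of weakening the fungus's antioxidant defences.

Spend the first month establishing the assay. Sow weekly and grow at 21°C with 16 hours of light, using the primary leaves at about two weeks. Keep one cabinet clean and one for infections. Harvest spores from 10 to 14 day cultures on malt extract agar, filter and count them. Use them ungerminated, since a few hours of germination makes them more tolerant of oxidants. Start with 5 µl drops at 100,000 spores per ml in quarter-strength potato dextrose broth, keeping plants under clear, humid covers. Adjust spores and nutrients until about 70 to 80% of drops spread, since overwhelming inoculum masks partial protection.

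Meanwhile, test whether the compounds sensitise germinating spores to hydrogen peroxide or tert-butyl hydroperoxide in microplates. This suggests whether they reach the target inside cells. Sow tomato and Nicotiana benthamiana for later.

In month two, mix each compound into the inoculum at 10, 30 and 100 µM, keeping DMSO at 0.5% or less and checking for precipitation. This uses very little material. Include solvent, compound without fungus, and fludioxonil controls. Use eight randomised plants per treatment, with treated and solvent drops on opposite leaves. Measure lesions blind at 48 and 72 hours, and record the proportion spreading. Average within plants, since drops aren't independent replicates, and analyse the paired differences across three independent runs, with run as a block.

In month three, spray the best two a day before inoculation, with 0.02% Tween 20, on intact bean, tomato and N. benthamiana in parallel. The fungus's reliance on antioxidants may differ between hosts, so test for a treatment × host interaction and report each host separately. Keep month four for repeats.

Agree the criterion now, for example a reproducible, dose-dependent 50% reduction without leaf injury. Activity in droplets but not sprays suggests a delivery problem worth pursuing, while no peroxide sensitisation suggests poor uptake or a redundant target. Sensitisation without disease control on any host argues for stopping, and is a real possibility because Botrytis has overlapping antioxidant systems and may not need this enzyme to infect.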